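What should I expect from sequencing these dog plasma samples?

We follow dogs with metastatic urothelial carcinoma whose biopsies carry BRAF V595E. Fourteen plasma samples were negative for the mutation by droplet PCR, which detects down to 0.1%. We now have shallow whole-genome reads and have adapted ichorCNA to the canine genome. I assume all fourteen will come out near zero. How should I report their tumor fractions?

Best answer: First measure what your pipeline reports when there is little or no tumor DNA. Run healthy dogs that are not in your reference panel, plus treated dogs independently known to have low burden. Healthy animals alone can make this floor look too low.

Don't count on zeros. In human plasma, ichorCNA levels off near 5% in some datasets and drops to zero in others, even with tumor DNA present. Those figures may not transfer to dogs, so let your controls decide. Report values on a plateau as unquantifiable, and don't call a zero tumor-free.

A dog well above the floor may really have abundant tumor DNA. Your PCR examines a single locus, so its 0.1% limit puts no ceiling on the genome-wide signal. Compare that dog's gains and losses with its biopsy, neighboring draws and clinical course.

Also calculate exp(−300 × nanograms assayed × expected allele fraction), the approximate chance of sampling no mutant copies. The constant is human but close enough here. A tiny result rules out scarce input as the explanation.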